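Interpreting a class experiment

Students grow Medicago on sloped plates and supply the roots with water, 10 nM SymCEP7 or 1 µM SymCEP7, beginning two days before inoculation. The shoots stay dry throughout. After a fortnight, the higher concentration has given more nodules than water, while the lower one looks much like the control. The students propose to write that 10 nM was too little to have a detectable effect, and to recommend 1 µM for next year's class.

Counts like these arise after peptide enters the root and signals through CRA2, a receptor acting in the shoot vasculature. Most of the applied peptide stays outside the endodermis, and entry into the root vasculature takes about 48 hours. This probably explains why roots need both a high concentration and an early start.

An ineffective dose can be too high when SymCEP7 is placed directly on the shoot, bypassing that barrier. On petioles, 10 nM promotes nodulation, 100 nM has no detectable effect and 1 µM inhibits it, so a blank result there calls for dilution. These students, however, treated only the roots and allowed two days for uptake. Their straightforward reading is correct.

They should compare each concentration with water using two-sided tests, account for shared plates, and report the differences with confidence intervals. The conclusion should name the route: root-applied SymCEP7 promoted nodulation at 1 µM and had no detectable effect at 10 nM. Next year's class can use 1 µM on the same schedule.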